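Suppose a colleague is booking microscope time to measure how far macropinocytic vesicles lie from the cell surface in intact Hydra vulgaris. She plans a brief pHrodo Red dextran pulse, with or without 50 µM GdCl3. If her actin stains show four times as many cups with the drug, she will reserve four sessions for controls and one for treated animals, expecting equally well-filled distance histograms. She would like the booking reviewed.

The treated histogram risks being too sparse. In this preparation, gadolinium can raise cup numbers markedly with no detectable rise in labeled vesicles. Nobody knows whether the additional cups fail to close or the dye misses their products. Her histograms need vesicles, so she should divide the number required by the control yield per animal. That is only a first estimate, since treatment could shift the yield either way. She should reserve four sessions for each group, and release treated sessions only if direct counts of dextran puncta show a repeatable gain.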